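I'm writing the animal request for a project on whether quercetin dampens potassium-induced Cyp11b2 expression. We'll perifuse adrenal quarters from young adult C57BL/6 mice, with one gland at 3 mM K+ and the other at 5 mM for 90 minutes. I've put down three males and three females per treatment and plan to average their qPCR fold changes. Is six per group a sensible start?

Six is a reasonable start, but make all six female. Expect about twofold induction in female tissue and none detectable in male tissue, so your mixed average could halve the response available for quercetin to suppress. Feed potassium-deficient chow (below 0.02%) the night before, as the working protocol does, although whether this is required is unknown. Confirm the doubling with vehicle before testing quercetin. Support for the male result is limited, so if you need both sexes, first find a stimulus that works in males, using females as positive controls, and report them separately.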